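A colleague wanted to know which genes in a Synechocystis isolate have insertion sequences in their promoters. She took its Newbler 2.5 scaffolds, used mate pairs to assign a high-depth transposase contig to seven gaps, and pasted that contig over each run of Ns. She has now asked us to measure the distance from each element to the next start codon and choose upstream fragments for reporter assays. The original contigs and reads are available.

Newbler contigs can overlap by hundreds of bases, and a repeat contig assembled from several loci often ends in flanking sequence from just one. Pasting may therefore have duplicated bases and placed one locus's DNA upstream of unrelated genes. Both errors would fall in the very regions she wants to measure, so the junctions need rebuilding first.

Return to the original contigs and search the 1,000 bases on each side of every gap against them with BLASTN, on both strands. As working thresholds, use identity above 95% within the alignment and E below 1e-10. Keep correctly oriented hits that extend into the gap, even if the repeat's tip remains unaligned. Requiring agreement to the last base could discard most real placements. Inspect each tip, since a match to another gap's flank supports this explanation.

Cut off disagreeing repeat tips, retain the unique flank there, and only then build the consensus, counting overlaps once. Check the added lengths against mate-pair estimates and remap the reads. She can then measure distances and choose fragments.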